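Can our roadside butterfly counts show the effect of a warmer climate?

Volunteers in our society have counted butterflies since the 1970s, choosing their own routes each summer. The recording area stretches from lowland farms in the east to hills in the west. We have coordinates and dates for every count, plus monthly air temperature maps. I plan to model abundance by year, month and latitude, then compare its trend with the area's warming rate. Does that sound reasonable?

When survey routes move, their temperature history reflects changes of place as well as changes of climate. Air cools by roughly 0.6°C per hundred meters of ascent, so a gradual move into your western hills could erase decades of warming. Movement toward the farms could exaggerate it. Latitude and month account for neither.

From the same temperature maps, extract both the whole area in all months and just the squares and months visited. Group and weight the latter as you do the butterflies. Give each the model temperature = month effect + a × centered latitude + b × year + error, then compare b and its interval. Since you count in summer, also compare against the area's summer trend.

If they diverge, try replacing each visit's temperature with the fixed long-term average for that square and month. Any trend in those averages must come from sampling. Also refit using only regularly visited squares.

I cannot predict the size of your bias. If it persists, report change along the surveyed routes and leave its climatic cause open.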